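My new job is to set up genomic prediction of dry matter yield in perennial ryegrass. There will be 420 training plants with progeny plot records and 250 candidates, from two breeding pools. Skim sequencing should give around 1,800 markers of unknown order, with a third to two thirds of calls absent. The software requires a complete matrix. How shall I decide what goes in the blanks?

My instinct is to hide some known calls, see what gets them back, and use averages if nothing does. But that inspects each estimate in isolation, and none will ever be used in isolation. When a result is assembled from a great many uncertain numbers, it can improve appreciably while the numbers themselves barely do. Probably their small correct tendencies add together, though I can't treat that as settled.

Here the assembled result is the relationship between candidates and training plants. Ryegrass outcrosses, and linkage disequilibrium is often weak, so I'd anticipate dismal recovery. My instinct would then land me on marker means, making the plants look more alike and possibly costing us selection gain.

In cereals, a median R² near zero can go with better trait prediction, and the margin over means tends to be largest when the most data are missing. I can only suspect that for ryegrass, especially as our gaps may not be random, so yield prediction must decide. I'll combine all 670 plants, leave out the plot records, and run iterative random forest with 100 trees per marker and ten passes at most, retaining continuous values. I'll also make expectation-maximization and mean-filled matrices. Then I'll fix one set of repeated folds and use the matrix that best predicts held-out yield within the two pools.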